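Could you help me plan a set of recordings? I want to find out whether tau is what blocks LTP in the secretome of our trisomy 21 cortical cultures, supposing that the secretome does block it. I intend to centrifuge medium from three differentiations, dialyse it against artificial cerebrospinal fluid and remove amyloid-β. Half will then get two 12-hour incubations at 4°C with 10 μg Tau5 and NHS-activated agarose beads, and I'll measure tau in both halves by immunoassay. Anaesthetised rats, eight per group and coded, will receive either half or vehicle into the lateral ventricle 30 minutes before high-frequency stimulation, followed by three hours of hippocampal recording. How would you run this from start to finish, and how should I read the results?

Your two halves differ in more than tau. Only one spends 24 hours with antibody and agarose, during which a scarce active protein could adsorb, aggregate or degrade. Unquenched NHS beads also couple proteins covalently through their amines. Either could restore LTP while your immunoassay showed tau falling, so this comparison cannot identify the blocker.

Couple Tau5 to the beads first, then quench and wash them. After clearing, dialysis and amyloid-β removal, split each differentiation between these and identically prepared isotype-antibody beads, matching both incubations. Keep some untreated secretome, and measure tau in all three.

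Randomise coded rats to Tau5-depleted, mock-depleted, untreated or vehicle injections, balancing differentiations. Record a stable baseline, inject, stimulate 30 minutes later and compare EPSP slopes over the final ten minutes of the three hours.

If both bead treatments restore LTP, handling removed the activity and tau remains untested. If neither does, suspect another factor or tau fragments lacking the Tau5 epitope. You can attribute the block to tau, or something bound to it, if mock-depleted secretome still blocks LTP and Tau5-depleted secretome gives vehicle-level potentiation.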